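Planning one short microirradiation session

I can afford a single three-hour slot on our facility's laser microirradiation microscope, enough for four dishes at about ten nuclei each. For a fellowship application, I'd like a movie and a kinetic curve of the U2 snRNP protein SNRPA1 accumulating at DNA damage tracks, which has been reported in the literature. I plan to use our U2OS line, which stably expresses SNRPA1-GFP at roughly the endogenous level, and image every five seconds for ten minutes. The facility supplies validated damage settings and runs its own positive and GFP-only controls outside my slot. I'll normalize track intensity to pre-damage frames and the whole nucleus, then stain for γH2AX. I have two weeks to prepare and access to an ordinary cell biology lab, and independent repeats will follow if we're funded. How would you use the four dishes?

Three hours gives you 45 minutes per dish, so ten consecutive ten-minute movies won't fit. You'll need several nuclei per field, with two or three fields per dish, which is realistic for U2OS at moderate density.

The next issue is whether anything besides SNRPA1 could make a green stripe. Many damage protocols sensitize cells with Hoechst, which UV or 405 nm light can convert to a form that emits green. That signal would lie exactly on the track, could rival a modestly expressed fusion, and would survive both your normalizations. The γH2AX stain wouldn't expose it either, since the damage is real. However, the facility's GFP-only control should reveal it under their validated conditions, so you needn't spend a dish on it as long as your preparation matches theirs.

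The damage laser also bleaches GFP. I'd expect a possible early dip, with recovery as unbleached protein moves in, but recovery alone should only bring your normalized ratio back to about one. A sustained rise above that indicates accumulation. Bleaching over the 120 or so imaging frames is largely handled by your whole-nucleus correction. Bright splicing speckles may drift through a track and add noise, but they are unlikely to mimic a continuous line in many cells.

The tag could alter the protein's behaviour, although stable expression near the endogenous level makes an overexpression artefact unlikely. But could the reported response have depended on overexpression? A visible stripe needs spare molecules that can relocate within minutes, and a core splicing protein at its normal level may have few. Four identical dishes could then give you forty flat traces. Extra expression should enlarge the free pool, and briefly stopping transcription or splicing may release protein that is already there. Inhibition might also remove binding sites, so I would try both routes.

I'd start the session with a dish transiently expressing SNRPA1-GFP at a few times the stable level, having worked out the transfection during your two weeks. Give the other three dishes to the stable line, with vehicle in one, DRB to inhibit transcription in another and spliceostatin A to inhibit splicing in the last. Stagger the additions so that each gets about an hour before damage.

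Be prepared for little or no stripe with vehicle. Ten responding nuclei in another dish are enough for a preliminary movie and curve, provided the application says what treatment or expression level revealed the recruitment.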